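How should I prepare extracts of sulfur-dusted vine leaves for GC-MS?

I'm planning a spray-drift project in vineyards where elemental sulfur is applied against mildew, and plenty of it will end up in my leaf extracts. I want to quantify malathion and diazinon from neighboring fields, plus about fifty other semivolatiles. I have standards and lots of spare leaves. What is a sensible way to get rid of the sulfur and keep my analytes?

Best answer:

I'd begin with coarse copper granules and test them on your leaves. If you look up EPA Method 3660B, you'll find a warning about copper powder and certain pesticides, and you might conclude that tetrabutylammonium (TBA) sulfite is your only choice. It isn't. In clean solvent, acid-activated, rinsed granules leave you about 80–90% of both malathion and diazinon, even after a night in the fridge.

Your other fifty compounds are the reason to care. A middling semivolatile in solvent comes through either treatment at around 85–90%. But the bottom tenth drops under roughly 50% with sulfite, against under roughly 80% with copper. Either can still take more than half of the odd compound.

Here is the recipe. Don't trim it, because it isn't known which bits matter.

1. Get 10–40 mesh copper that is at least 99.9% pure, and activate it with concentrated hydrochloric acid.
2. Do three rinses with ultrapure water, then three with methanol, then three with dichloromethane.
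3. Spoon it into the extract, about half a teaspoon at a go, until the newest granules stay shiny.
4. Leave it in the fridge overnight, and add extra if more has discolored.

Those numbers are for 1 ng/µL standards in isooctane. A leaf extract loaded with sulfur could behave differently, and so could trace residues or other pesticides covered by the warning. Take an extract of dusted leaves and spike three portions at the levels you expect, before the copper goes in. Treat an unspiked portion the same way. Subtract its result from each spiked result and divide by what you added to get recovery.

Account for the leaf matrix when you calibrate, or a boosted signal may cover up a real loss. Carry a blank through as well, since some phthalate and adipate plasticizers show high blanks with both treatments. Then look at m/z 64 and 256 to make sure the sulfur peak has really gone.

If it has, and you can live with the recoveries, go with copper. If not, try sulfite on a fresh portion of that extract and pick the winner, looking at your worst compounds as well as the median.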